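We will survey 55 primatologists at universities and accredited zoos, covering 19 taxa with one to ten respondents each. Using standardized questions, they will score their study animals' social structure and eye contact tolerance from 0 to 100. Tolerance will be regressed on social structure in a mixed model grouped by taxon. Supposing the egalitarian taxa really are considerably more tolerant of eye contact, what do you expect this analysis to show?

Your readout responds to an expert's accumulated impression of how animals react to being looked at, so it contains both the behaviour and that person's use of the scale. One person's 60 could be another's 40. To hide a large effect, though, that disagreement would have to rival the spread across taxa. As a rough illustration, a rater standard deviation of 15 to 20 points falls to about 10 with three respondents. With a similar amount of unexplained variation among taxa, comparing nine taxa with ten gives a standard error of around 6 or 7 points, so a 30-point difference would be clear. Contrasts such as a rhesus macaque treating a stare as a threat while other species exchange relaxed gazes are conspicuous to experienced observers. Noise in the social structure scores will flatten the slope somewhat, but it is unlikely to erase it, and the model accommodates the uneven numbers of respondents.

The other thing to consider is what you would see if there were no real relationship. The same person supplies both scores, and someone who regards a species as egalitarian may infer that it tolerates eye contact. That could produce some positive slope on its own. Under your supposition it would push in the same direction as the real effect, so it affects how you interpret the magnitude more than the result you should expect. Using independently assigned social structure scores would be a useful check.

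I expect a clear, probably statistically significant association, with more egalitarian taxa receiving higher tolerance scores. There will be visible disagreement within taxa, and those with a single respondent will be placed least precisely. The precision will depend mainly on having 19 taxa, and the slope should be described as an association between expert ratings, but the design should recover the pattern you are supposing.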